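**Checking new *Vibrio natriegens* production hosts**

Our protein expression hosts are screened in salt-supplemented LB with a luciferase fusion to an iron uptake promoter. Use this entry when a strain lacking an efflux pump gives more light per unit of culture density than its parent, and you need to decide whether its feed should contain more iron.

1. Identify the promoter's other regulators, because these vary among species. In LB-grown *V. cholerae* efflux mutants, CpxR raises *hutA* while other Fur targets stay flat.
2. Calculate mutant-to-parent ratios for several Fur operons, because shortage raises them together.
3. Repeat with *cpxR* deleted from both strains. A lone rise that vanishes indicates Cpx, whereas several persisting rises support Fur derepression.
4. Do not decide from iron rescue, because iron can also shut off Cpx, as can removing siderophore synthesis.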